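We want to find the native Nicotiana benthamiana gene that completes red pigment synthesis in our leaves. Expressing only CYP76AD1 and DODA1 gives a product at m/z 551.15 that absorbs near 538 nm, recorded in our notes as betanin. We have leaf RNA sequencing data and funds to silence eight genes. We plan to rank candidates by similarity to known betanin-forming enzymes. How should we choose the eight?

Before choosing genes, match your pigment's retention time against resolved gomphrenin I and betanin standards, confirming with separate spikes. Your mass and absorbance fit either isomer, and these leaves should mainly make gomphrenin I, probably through host glucosylation of betanidin at position 6. A shortlist built around betanin's position 5 could target the wrong activity.

If gomphrenin I matches, prioritize leaf-expressed relatives of betanidin 6-O-glucosyltransferase and flavonol 3-O-glucosyltransferases, since those activities can overlap. Evidence for the product is limited and the responsible enzyme remains unidentified, so keep the ranking provisional.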